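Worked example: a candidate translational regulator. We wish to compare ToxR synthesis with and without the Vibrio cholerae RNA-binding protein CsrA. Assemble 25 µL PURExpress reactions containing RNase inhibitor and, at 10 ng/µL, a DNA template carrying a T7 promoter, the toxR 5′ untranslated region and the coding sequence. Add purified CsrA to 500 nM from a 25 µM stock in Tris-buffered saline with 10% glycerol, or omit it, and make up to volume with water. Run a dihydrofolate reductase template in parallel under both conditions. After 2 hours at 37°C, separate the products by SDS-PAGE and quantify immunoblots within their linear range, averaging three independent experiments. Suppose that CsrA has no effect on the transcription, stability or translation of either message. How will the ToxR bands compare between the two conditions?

The ToxR bands will be the same size and essentially the same intensity with and without CsrA. The ratio averaged over the three experiments should be close to 1, within ordinary replicate scatter.

The amount of protein made depends on how much message is transcribed, how long it lasts and how efficiently it is translated. Both reactions receive the same template and the same purified machinery, and we have supposed that CsrA alters none of these steps. The system also lacks the cellular regulatory networks through which CsrA might act indirectly in a living bacterium.

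The reactions do differ in one other respect: CsrA brings its storage buffer with it, whereas the control receives water. Could that shift the yield? Diluting a 25 µM stock to 500 nM is a 50-fold dilution, or 0.5 µL in 25 µL. This adds 0.2% glycerol and, for typical Tris-buffered saline, roughly 3 mM sodium chloride and no more than about 1 mM Tris. The reaction is already well buffered and contains potassium salt on the order of 100 mM. Appreciable inhibition would take considerably more salt or glycerol, or a change in free magnesium, which this buffer neither supplies nor chelates. The carryover is too small to produce a meaningful difference on an immunoblot.

The dihydrofolate reductase reactions receive the same addition, so they would reveal any general effect on protein synthesis. Their bands should also match each other, although they need not match ToxR in intensity, because the templates and their detection differ.

Since the blots are quantified within their linear range, equal signals reflect equal amounts of product. We would conclude that 500 nM CsrA has no detectable effect on ToxR synthesis under these conditions.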